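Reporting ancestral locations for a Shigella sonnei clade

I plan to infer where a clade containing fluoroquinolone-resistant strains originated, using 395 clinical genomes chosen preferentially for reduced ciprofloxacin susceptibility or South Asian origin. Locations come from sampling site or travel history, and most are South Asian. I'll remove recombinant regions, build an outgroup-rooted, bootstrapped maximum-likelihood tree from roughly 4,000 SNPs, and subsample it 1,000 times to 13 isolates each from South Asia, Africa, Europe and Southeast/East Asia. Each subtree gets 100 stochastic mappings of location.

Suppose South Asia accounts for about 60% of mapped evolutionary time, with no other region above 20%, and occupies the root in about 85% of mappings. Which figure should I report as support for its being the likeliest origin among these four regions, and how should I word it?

The two percentages measure different things. The 60% is South Asia's share of total branch length, which describes where the sampled lineages spent their history. A clade could arise elsewhere, reach South Asia early and accumulate most of its branch length there. Origin concerns the state at one node, so the figure to report is the 85%. Make sure that node is the clade's common ancestor, with the outgroup pruned before mapping.

The excess of South Asian genomes could pull the root towards that region, but drawing 13 isolates per region removes that numerical advantage. It cannot undo how isolates entered the collection. Susceptible isolates were more likely to be included if they were South Asian, which would matter if the earliest branches are susceptible and their counterparts elsewhere were passed over. If reduced susceptibility extends to the base of the clade, early lineages from every region were eligible and this matters much less. Either way, root frequency is the right statistic, and it should be stated as conditional on the collection.

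I would write:

"Among the four regions considered, South Asia was the most likely location of the clade's most recent common ancestor, occupying the root in approximately 85% of stochastic mappings (100 mappings on each of 1,000 subtrees, with 13 isolates per region). This estimate is conditional on the maximum-likelihood tree, the transition model and a collection enriched for reduced ciprofloxacin susceptibility or South Asian origin."

Add the other regions' root frequencies and the spread across subtrees, since the 100,000 mappings reuse the same data and are not independent observations. The 60% can appear separately as the share of evolutionary time. Keep the claim about the clade's ancestor, because resistance itself may have arisen at later nodes.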